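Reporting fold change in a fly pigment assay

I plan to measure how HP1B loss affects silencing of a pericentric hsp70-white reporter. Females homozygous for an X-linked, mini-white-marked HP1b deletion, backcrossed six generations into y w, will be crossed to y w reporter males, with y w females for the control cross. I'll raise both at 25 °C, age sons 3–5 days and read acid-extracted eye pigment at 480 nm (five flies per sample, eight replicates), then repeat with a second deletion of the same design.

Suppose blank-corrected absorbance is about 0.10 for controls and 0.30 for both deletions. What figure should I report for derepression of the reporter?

Dividing 0.30 by 0.10 gives threefold, but if that turned out wrong despite tight replicates and two agreeing deletions, where would I look? I would trace every source of pigment. Each son gets his X from his mother, so every deletion son carries the mini-white marker as well as hsp70-white. Control sons carry only the reporter, and absorbance cannot tell which gene made the pigment.

The marker would need to contribute only 0.20 to explain the whole difference. Mini-white commonly gives yellow to red eyes, depending on its position, and is often strongly expressed in males, so it could easily match or exceed a silenced pericentric reporter. Backcrossing retains the marker with the deletion, and the second deletion has the same design, so neither safeguard exposes it.

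I could also wonder whether an effect on white reflects chromatin silencing generally. That would limit a broader claim, but this is a reasonable reporter of local silencing, and the extra white gene is the immediate problem.

I would report no derepression figure from these data, only threefold more total pigment, confounded by the marker. Much or all of that increase could be mini-white. Crossing deletion females to y w males without the reporter would give sons showing the marker's contribution, although subtraction is only approximate because pigment need not add linearly. For a defensible fold change, I would remove the marker or use an unmarked HP1b null, so that the reporter is the only functional white gene in both groups.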